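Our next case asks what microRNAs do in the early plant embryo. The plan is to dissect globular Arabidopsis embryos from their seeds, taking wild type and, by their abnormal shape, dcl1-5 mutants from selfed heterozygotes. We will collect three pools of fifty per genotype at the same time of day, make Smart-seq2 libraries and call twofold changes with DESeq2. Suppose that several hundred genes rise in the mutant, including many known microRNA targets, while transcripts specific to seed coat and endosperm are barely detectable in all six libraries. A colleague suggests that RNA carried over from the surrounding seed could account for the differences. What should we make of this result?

Smart-seq2 reports polyadenylated RNA from anything in the tube, and a globular embryo is tiny beside the surrounding seed, so carryover is a reasonable concern. To generate hundreds of twofold increases, however, seed RNA would have to be consistently greater in the mutant pools and supply at least as many reads for those genes as the embryos do. Abundant seed coat and endosperm transcripts should then be conspicuous and higher in the mutant. They are barely detectable in all six libraries. Trace contamination might affect an occasional weakly expressed gene, but it cannot plausibly explain the overall pattern, nor would it be expected to favor microRNA targets.

A separate question is whether each increase is direct. Mutant embryos develop abnormally, and many microRNA targets encode transcription factors, so altered cell identity and downstream regulation probably contribute substantially. That limits claims about individual genes, but the rise of many known targets is just what loss of DCL1-dependent microRNA production predicts.

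The result should be accepted as a real difference between the embryos, with the tissue markers answering the colleague's objection. It supports the conclusion that microRNAs normally restrain their target transcripts by the globular stage, with the several hundred genes comprising both direct targets and secondary responses.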